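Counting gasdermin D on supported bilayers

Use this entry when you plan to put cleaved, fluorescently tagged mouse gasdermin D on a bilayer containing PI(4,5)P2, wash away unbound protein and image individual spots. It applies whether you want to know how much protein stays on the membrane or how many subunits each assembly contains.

The usual habit is to add a reductant to every protein buffer, but here that sacrifices signal. At 2 nM cleaved protein, a 30-minute exposure to 1 mM DTT, TCEP or 2-mercaptoethanol decreases spot density.

1. Prepare dilution and incubation buffers with no reductant, because this is the step that preserves spots. Full-length stock purified in 1 mM DTT is acceptable, since it binds after cleavage and dilution.
2. Test your preparation, because the response differs between labs. Split a cleaved batch at working concentration and give half 1 mM reductant for 30 minutes. Match the pH and lipids so that only the additive differs.
3. Image uncleaved protein too, because it shows how many spots are background.
4. Record spots per area, adjusted for dilution, before anything else. This reveals losses that a size distribution can hide.
5. Examine brightness next, because a normal count can conceal undersized assemblies.
6. Continue without reductant unless the treated half stands well clear of background and equals or exceeds the untreated half in both density and brightness.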